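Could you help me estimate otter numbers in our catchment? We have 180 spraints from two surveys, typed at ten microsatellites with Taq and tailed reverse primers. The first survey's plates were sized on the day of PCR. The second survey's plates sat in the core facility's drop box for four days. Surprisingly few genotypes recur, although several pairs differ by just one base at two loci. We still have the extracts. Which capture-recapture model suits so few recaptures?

Settle those near matches before fitting a model. In unstopped reactions, Taq can extend A-tailed alleles by one more base, and four days at room temperature can move an entire peak. A recaptured otter would then look like a newcomer, inflating your estimate.

1. Reamplify both members of each near-matching pair and size them immediately. Differences that vanish were not genetic.
2. Confirm the cause, since evidence for it comes from very few assays. Keep two aliquots of the new product at room temperature for four days, one untreated and one with about 3 mM EDTA, enough to sequester your magnesium. Look for a shift in the untreated one alone.
3. If it shifts, retype the whole second survey from the extracts. Reinjecting the old plates cannot restore their sizes, and subtracting a base everywhere would corrupt unaffected calls.
4. Give all new plates EDTA or freeze them as cycling ends, because the addition continues at 4°C. Adenylation tails, surplus Taq and lengthy final extensions can aggravate it, so review those too.
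5. Rematch individuals with your usual allowance for dropout, rebuild the capture histories, and then choose a model. You may have many more recaptures than you thought.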